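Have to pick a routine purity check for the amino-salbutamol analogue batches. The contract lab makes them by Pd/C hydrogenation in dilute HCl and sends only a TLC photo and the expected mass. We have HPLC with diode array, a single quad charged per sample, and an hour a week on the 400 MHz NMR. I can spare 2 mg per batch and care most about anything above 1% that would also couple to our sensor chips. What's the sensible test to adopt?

Adopt HPLC with diode array for every batch. It comfortably sees 1% impurities, which a TLC photo and the expected mass can't exclude.

Dissolve about 0.5 mg in 1 mL of starting mobile phase just before injecting 5 to 10 µL. Use an aqueous-compatible C18 column with 0.1% TFA, holding at 2% acetonitrile for three minutes, then rising to 60% over twenty. Integrate at about 225 and 280 nm, and check 350 nm for residual nitro compound and colored oxidation products. A 1:100 dilution gives you a handy 1% reference. If retention is poor, try a pentafluorophenyl column.

Your main concern is loss of a benzylic hydroxyl, which Pd/C in acid promotes. These deoxy impurities keep the aromatic amine, so they would couple too. Their UV spectra resemble the product's, making area percent a fair estimate but peak purity software unreliable.

Run one batch by LC-MS, using formic acid instead of TFA, to assign peaks and check for coelution. Deoxy material is 16 mass units below the product, and nitro is 30 above. Also look in positive mode for a 3:1 pair 34 and 36 above, since hydrogenation in HCl may chlorinate an electron-rich phenol ring, leaving an amine that still couples. It may not happen with your compound, but if it does, ask the lab to use acetic acid instead. Use the remaining sample for a one-off NMR to catch anything UV misses.

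After that, pay for MS only when a new peak exceeds 0.5%, and hold any batch with an impurity above 1% unless you know it can't couple.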